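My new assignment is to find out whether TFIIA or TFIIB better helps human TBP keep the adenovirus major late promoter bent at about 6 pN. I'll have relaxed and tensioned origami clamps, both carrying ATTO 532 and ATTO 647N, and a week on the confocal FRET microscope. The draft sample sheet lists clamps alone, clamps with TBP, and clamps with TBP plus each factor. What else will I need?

Add the free promoter duplex, with the same labels, and run it alone and with every protein mixture. That goes first on my sheet. TBP on these clamps gives extra density around 0.4–0.5, with or without either factor, and the duplex with protein doesn't. My clamp-only sample will look clean regardless. If I called everything new "bent", I'd be including signal whose link to bending is unproven.

For the fits, I'll use one Gaussian without protein and three with it: unbent, middle and bent. Holding the middle area fixed is a reasonable option, but I can't assume it's equal for TFIIA and TFIIB. A difference there could leak into the very comparison I want. So I'll take normalised replicates with cleanly separated outer peaks, from weakly to strongly bent, and fit with the middle curve dropped, fixed and floating.

Provided the duplex lacks the density, the floating area stays within replicate error and the ranking holds, I'll report a fixed-area nuisance component and compare the factors using bent/(bent + unbent).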